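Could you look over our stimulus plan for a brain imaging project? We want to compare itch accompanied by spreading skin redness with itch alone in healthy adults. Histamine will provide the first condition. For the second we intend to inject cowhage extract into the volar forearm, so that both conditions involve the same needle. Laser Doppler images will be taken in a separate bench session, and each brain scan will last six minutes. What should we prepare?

Keep the needle, but replace the cowhage with BAM8-22 or β-alanine. Cowhage dilates only about 1 cm² of skin on spicules, whereas injected extract raises an axon-reflex flare roughly ten times as large, most likely by engaging mechano-insensitive C-fibres. Your plan would give you two flaring conditions.

1. Prepare BAM8-22 at 0.04 mg/mL, or β-alanine at 8.9 mg/mL, in sterile synthetic interstitial fluid at pH 7.4. These are workable doses for a 50 µL intracutaneous injection.
2. At the bench, include vehicle to show the needle's effect and histamine to confirm that you can detect flare.
3. Image at baseline, 1.5 and 3.5 minutes. Add an image at six minutes, since your brain scans outlast the 3.5 minutes for which these doses stay free of widespread flare.
4. Record itch and pain separately. About four in five people will itch mildly, and about two thirds will feel mild pain, which your brain analysis should account for.

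Build the itch-alone condition on injected BAM8-22, enrolling volunteers whose bench session shows itch with only local erythema.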